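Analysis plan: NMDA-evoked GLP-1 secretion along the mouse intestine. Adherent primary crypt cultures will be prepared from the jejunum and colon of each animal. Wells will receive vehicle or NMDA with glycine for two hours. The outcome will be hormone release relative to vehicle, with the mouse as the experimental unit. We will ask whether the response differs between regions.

Buffer selection will precede hormone analysis. Mg²⁺ omission, customary for unblocking NMDA receptors, can rapidly detach established crypts, and unequal losses could mimic a regional difference.

Spare wells from both regions will complete the protocol at 0 or 1.2 mM MgCl₂, with temperature, pH and handling matched. Reference wells will stay in warm medium. Retention will be the final crypt count divided by the initial count in fixed fields.

The mechanism is unconfirmed. Integrins probably lose their Mg²⁺-dependent hold, but chilled washes or alkaline drift might be responsible. Our comparison tests Mg²⁺ dependence and cannot implicate integrins. The decision rests on retention, so the molecular explanation will not alter it.

Excess loss in both buffers will prompt handling corrections and retesting. Retention in both, with normal viability and secretion, will permit omission. Loss only at zero will trigger a trial of 1.2, 0.6, 0.3 and 0.1 mM. Null responses with Mg²⁺ present will not exclude receptors. We will use the lowest concentration preserving attachment, viability and basal secretion in both regions.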